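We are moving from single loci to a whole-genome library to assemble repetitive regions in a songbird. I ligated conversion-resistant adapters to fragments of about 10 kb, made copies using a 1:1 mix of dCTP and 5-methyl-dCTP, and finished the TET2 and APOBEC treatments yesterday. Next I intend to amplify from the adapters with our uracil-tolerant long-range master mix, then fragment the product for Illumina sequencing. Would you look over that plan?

Change the nucleotides so that the adapter PCR also contains 5-methyl-dCTP. After enzymatic conversion, 10 kb inserts may barely amplify with an ordinary mix, even if the enzyme tolerates uracil. The additive can rescue them without altering their mutation patterns. Its benefit is not established for whole-genome libraries, so pilot it first.

1. Get your polymerase with separate nucleotides, and confirm that it incorporates 5-methyl-dCTP.
2. Set up two 50 µl reactions with library, enzyme, 1× buffer, about 2 mM magnesium, 0.3 µM of each primer, and dATP, dGTP and dTTP at 200 µM each.
3. Give one 100 µM dCTP plus 100 µM 5-methyl-dCTP, and the control 200 µM dCTP.
4. After two minutes at 94 °C, cycle through 15 seconds at 94 °C, 30 seconds of annealing, and 10–15 minutes at 65–68 °C.
5. Compare aliquots from cycles 15 to 30, judging only material near 10 kb. A bright smear of short products will not bridge your repeats.

Scale up the better condition at the lowest sufficient cycle number. If both are weak, adjust the methylated share first.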